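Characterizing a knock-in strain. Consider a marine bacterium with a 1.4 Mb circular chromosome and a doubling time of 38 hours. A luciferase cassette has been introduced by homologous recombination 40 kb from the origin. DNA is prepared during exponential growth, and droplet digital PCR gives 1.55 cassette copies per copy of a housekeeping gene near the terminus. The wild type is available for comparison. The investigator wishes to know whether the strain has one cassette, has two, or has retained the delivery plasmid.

A ratio of 1.55 cannot settle this question, because a single cassette could produce it. Growing cultures contain unfinished chromosomes, in which early-replicating loci are already doubled. In steady exponential growth, one insertion gives

insert/reference = 2^[(C/τ)(x_reference − x_insert)],

where C is replication time, τ is doubling time, and x runs from 0 at the origin to 1 at the terminus.

With E. coli fork speeds, this chromosome would be copied in well under an hour, and the bias would be about one percent. That calculation is unsafe, because slow growers may also replicate slowly. If copying took about a day, it would explain the entire excess. The bias must therefore be measured.

First, select a single-copy gene within about 10 kb of the cassette, outside the homology arms and absent from the plasmid. The two loci replicate at nearly the same moment, whatever the fork speed.

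Second, assay them in duplex. For each channel, calculate λ = −ln(negative droplets/total droplets). The copy number is λ_cassette/λ_neighbor.

Third, harvest replicate wild-type cultures at the same stage and measure the native insertion site against the neighbor. This establishes the single-copy baseline, provisionally 1.0–1.2, with wider scatter when template is scarce.

Fourth, measure neighbor/housekeeping in both strains. The original ratio may be divided by this value, provided both come from the same extract, since bias may differ between harvests.

A cassette/neighbor ratio near 1, with similarly elevated neighbor/housekeeping ratios in both strains, supports one copy. A ratio reproducibly above baseline calls for tests for plasmid backbone and extra insertions. In either case, confirm the structure by PCR across the locus or by sequencing.

Simply harvesting an older culture is unreliable, because replication may not have finished. Few measurements exist for slow growers, so acceptance limits should come from the wild-type controls.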